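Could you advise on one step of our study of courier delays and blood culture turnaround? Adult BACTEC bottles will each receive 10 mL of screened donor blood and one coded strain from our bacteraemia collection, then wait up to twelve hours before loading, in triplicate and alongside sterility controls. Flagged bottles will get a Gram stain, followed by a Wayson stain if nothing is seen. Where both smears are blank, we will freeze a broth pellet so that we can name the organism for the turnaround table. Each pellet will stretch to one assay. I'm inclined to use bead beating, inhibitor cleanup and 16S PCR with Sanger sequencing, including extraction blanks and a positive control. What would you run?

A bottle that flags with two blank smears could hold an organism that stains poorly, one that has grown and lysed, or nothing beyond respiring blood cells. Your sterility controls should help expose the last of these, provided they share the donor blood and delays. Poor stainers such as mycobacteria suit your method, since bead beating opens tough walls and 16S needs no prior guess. Could these bottles hold anything that 16S would fail to name? A smear samples only a tiny drop, so two blank ones cannot exclude any group of organisms. In a patient's bottle, that would leave room for a yeast, which bacterial primers would miss. Here you control what goes in. Each bottle receives one strain from a bacteraemia collection, the blood is screened, and sterility controls run alongside. Whatever grows should therefore be a single bacterium, which is a good target for a Sanger read.

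Your cleanup addresses inhibition by blood and the bottle's anticoagulant, while the extraction blanks and positive control should expose reagent contamination or a failed run. Cells that have lysed often leave amplifiable DNA in the debris, although a pellet with no convincing sequence should be recorded as unconfirmed. Close relatives that 16S cannot separate can be settled against the strain code afterwards.

I would run bead beating, inhibitor cleanup and 16S PCR with Sanger sequencing, with the controls you have planned.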